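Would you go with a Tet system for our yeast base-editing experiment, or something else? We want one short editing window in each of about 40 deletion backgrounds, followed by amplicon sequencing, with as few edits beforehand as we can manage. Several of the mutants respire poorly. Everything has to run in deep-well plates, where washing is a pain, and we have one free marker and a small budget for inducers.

I'd choose beta-estradiol induction with Z3EV. It works in glucose, has low background and costs very little per plate. Tet-off needs washing to induce, and Tet-on can leak unless it includes a repressor, though a tight version already working in your lab is a reasonable fallback. Galactose is a poor fit for mutants that respire badly.

Put Z3EV, the editor under its Z3 promoter and the guide on one CEN plasmid, using your free marker. Edits from leak accumulate permanently, so transform shortly before the experiment, minimise outgrowth and keep three independent transformants per background.

Pilot with wild type and two sick mutants, trying 0, 10, 100 and 1,000 nM estradiol for two, four and eight hours. Choose the shortest exposure giving measurable editing well below saturation, so differences between strains remain visible. If background is too high, make the guide inducible too.

You can avoid washing by ending the window at harvest: spin the plates, tip off the medium and freeze the pellets or lyse immediately. If you need outgrowth to resolve editing intermediates, dilute heavily into fresh medium, accepting that editing continues until the editor decays.

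Sequence a time-zero and an ethanol-only sample for every background, and record OD at induction and harvest, because slow growth alone can make a mutant look like an editing hit.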